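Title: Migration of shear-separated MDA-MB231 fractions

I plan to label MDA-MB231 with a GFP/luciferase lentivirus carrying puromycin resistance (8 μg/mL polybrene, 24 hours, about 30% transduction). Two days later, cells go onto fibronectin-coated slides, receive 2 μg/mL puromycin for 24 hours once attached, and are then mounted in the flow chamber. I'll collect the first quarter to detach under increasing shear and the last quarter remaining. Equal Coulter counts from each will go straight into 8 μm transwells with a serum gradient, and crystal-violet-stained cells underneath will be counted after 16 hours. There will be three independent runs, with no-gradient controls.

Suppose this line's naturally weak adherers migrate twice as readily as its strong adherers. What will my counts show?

I first wonder whether the labels themselves could erase the difference. GFP and luciferase would have to alter adhesion or motility substantially, which seems unlikely in a pool with many independent integration sites.

The timing of selection worries me much more. About 70% of the cells lack resistance, and they go into the chamber after only 24 hours of puromycin. Clearing MDA-MB231 at this dose usually takes two to several days. Some sensitive cells will have floated off, but many will still be attached, with translation blocked, rounding up and losing their grip. Those are the cells I would expect shear to remove first.

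Are there enough to matter? If, roughly, half the sensitive cells remain, I have 35 poisoned cells for every 30 resistant ones, more than enough to fill the first quarter. The last quarter should be enriched for healthy, resistant cells. A Coulter counter counts intact dying cells too, so equal counts will not mean equal numbers able to migrate. The twofold advantage disappears when the weak fraction is only half as viable as the strong one. At 20% healthy cells, it would give about 0.4 times the count of a healthy strong fraction. No-gradient controls would not correct this.

I therefore expect fewer cells underneath from the early-detaching fraction, probably reversing the true relationship. I would finish selection in flasks, until an untransduced control is dead, allow several days of drug-free recovery, and then shear. I would also check viability and GFP in both fractions and load equal viable numbers.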